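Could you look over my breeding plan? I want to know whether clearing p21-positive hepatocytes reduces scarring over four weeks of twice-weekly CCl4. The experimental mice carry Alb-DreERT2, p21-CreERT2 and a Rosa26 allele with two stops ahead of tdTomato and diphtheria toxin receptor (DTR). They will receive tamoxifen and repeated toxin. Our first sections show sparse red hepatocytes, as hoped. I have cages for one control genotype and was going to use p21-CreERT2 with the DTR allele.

Give those cages to Alb-DreERT2;DTR littermates lacking p21-CreERT2. After tamoxifen, most of their hepatocytes will sit behind one stop, just as in your experimental mice. Slight read-through could let repeated toxin injure that huge population. Your proposed control would escape this injury, making helpful ablation look weaker or neutral ablation look harmful. Sparse tdTomato cannot exclude leak, because very little receptor makes a cell sensitive.

1. Pilot the full schedule in tamoxifen-treated Alb-DreERT2;DTR mice without CCl4, with and without toxin. Measure ALT, cell death and collagen. Leak is a proposed mechanism with limited evidence, so test your own allele.
2. Choose the shortest course that clears the target with little background. Expect any damage to be mild at four weeks, but revalidate before going longer. Change systems if it approaches your expected effect.
3. Give both main groups identical tamoxifen, toxin and CCl4.
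4. Score collagen overall and by zone. CCl4 mainly injures zone 3, so extra fibrosis in zones 1 and 2 deserves suspicion.
5. Report that effects of the p21 driver itself remain unmatched.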